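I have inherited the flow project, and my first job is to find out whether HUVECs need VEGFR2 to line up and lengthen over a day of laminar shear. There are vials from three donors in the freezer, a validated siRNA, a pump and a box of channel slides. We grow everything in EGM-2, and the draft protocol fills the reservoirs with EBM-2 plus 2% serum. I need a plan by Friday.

My biggest decision is what goes in the reservoirs. In EBM-2 with 2% serum, HUVECs depleted of VEGFR2 still align and elongate, whereas in M199 both responses suffer. Following the draft could lead me to dismiss the receptor. A phosphorylation blot would not settle things, because shear activates VEGFR2 even in EBM-2.

For detection alone, I could use 12 dyn/cm² in M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. However, the dependence persists without supplements, so I can compare the bases directly.

1. I will prepare control, VEGFR2 and Tie-2 siRNA groups from each donor and confirm depletion. Tie-2 is my positive control because both media reveal its requirement.
2. I will seed 100,000 cells/cm² on fibronectin and allow 48 hours in EGM-2.
3. Four hours before flow, I will switch half of each group's channels to M199 and half to EBM-2, both with 2% serum and antibiotics.
4. I will apply 15 dyn/cm² for 24 hours, watching for slight detachment of Tie-2 knockdown cells in M199.
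5. I will stain VE-cadherin and fit ellipses to over 500 cells across at least five fields per channel. Each channel gets an elongation value (major axis divided by minor axis), a parallel fraction and a perpendicular fraction.
6. I will model each outcome using donor, medium, knockdown and the medium × knockdown interaction. That last term tests whether the knockdown effect differs between bases. The pilot's effect sizes will set my final replicate number.

The evidence for this medium effect is thin and its mechanism is unknown, so my own comparison matters. I cannot assume that adding VEGF to EBM-2 would substitute for M199, or that the answer extends to complete EGM-2. My conclusion will name the medium.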